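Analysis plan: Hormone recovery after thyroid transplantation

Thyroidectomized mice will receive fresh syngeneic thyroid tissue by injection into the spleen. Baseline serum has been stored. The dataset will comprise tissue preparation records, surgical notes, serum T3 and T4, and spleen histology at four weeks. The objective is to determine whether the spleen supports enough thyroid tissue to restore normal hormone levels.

The primary analysis will cover grafts prepared as 0.7 mm pieces, totaling 1.5 mg, and delivered by 20G needle. Pieces will not be reduced to match the slightly smaller bore, since they deform in passage. If pilot surgery causes bleeding, the specification will become 0.5 mm and 23G.

Size is fixed in advance because conventional fine mincing could make a suitable site appear unsuitable. Fragments around 0.2 mm tend to be lost, probably through follicle and capillary damage. Their diffusion advantage appears to matter little when perfusion resumes in about two days. Undersized preparations will therefore be reported separately as deviations.

The primary outcome will be follicle counts at intervals of 50–75 µm, with colloid, epithelial integrity, and necrosis scored alongside. Function will be attributed to the graft when T3 and T4 normalize and then fall after splenectomy.

Support for this size is limited, and findings elsewhere are inconsistent. A preliminary check will therefore compare fine and coarse pieces at equal mass through the same needle gauge.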